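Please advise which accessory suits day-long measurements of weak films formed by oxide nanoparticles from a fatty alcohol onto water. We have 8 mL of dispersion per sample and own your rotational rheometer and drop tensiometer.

We recommend a double wall ring with a covered, temperature-controlled cup for your rotational rheometer. The ring has much less contact with the bulk liquids than a bicone, which matters for weak films under a relatively viscous fatty alcohol. Your 8 mL only needs to form the upper layer, but confirm the cup's fill volume and compatibility with your model before ordering.

Water dissolving in the alcohol may make charged particles aggregate and settle, which either geometry can mistake for a film. Before presaturating the liquids, stand small dispersions in dry and water-saturated alcohol for a day, matching the cup's material. If water promotes settling, start with dried alcohol and use only data from before a deposit forms.

Use a solvent trap and stay above the alcohol's melting point. Position the ring at the water surface, then add the dispersion slowly down the wall. Start near 0.1 to 1% strain and 0.5 to 1 rad/s, measuring every few minutes, and confirm the linear range on a separate film. Run a particle-free blank for the same duration to establish your detection limit.

If the film barely exceeds that blank, a magnetic needle instrument is the more sensitive option. A bicone is preferable only if the films become stiff.

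Your drop tensiometer, with an oscillation module, is useful for screening with little sample. It measures dilatational rather than shear properties, however, and drops can drift or detach over a full day. Unchanged tension, together with interfacial haze and a shear modulus that never levels off, suggests sediment.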